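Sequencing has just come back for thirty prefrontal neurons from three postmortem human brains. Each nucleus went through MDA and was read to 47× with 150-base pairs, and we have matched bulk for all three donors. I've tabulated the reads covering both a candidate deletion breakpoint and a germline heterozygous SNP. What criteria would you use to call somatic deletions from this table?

Tolerate one non-supporting read on the deletion's haplotype, forbid supporting reads on the other, and require at least two supporters. Faulty mapping or clipping can make genuine deletion reads appear intact, so zero tolerance discards roughly 30% of real events.

Then remove the added artifacts neuron by neuron. Compute T(c), candidates with c supporters per position with c phaseable reads. Fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and no negative parameters. Keep calls reaching the first threshold where ΣE/ΣT, summed upward, falls below 0.1. Exclude neurons whose curves fail to fit or decay.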